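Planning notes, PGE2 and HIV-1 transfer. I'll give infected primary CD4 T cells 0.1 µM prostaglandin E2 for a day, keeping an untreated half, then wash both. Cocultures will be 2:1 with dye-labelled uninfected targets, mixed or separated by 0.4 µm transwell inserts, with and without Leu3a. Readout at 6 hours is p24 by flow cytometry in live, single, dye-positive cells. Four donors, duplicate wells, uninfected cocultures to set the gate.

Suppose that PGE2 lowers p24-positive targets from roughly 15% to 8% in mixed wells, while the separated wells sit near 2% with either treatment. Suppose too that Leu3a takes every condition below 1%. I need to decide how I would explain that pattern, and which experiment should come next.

Your interpretation rests on the separated wells, so consider first whether cells could cross the insert. Lymphocytes are roughly 7 to 10 µm across, and their nuclei cannot pass a 0.4 µm pore. A torn insert would give an erratic high well, unlike a consistent 2% across donors. Any leakage would also make you underestimate the contribution of contact.

Donor-target doublets could mimic transfer, but your singlet gate should remove most of them. Leu3a shows that the signal requires CD4 engagement. The more relevant limit is timing, because six hours is too short for appreciable new Gag synthesis. You are measuring acquired viral material, which may or may not lead to infection.

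I would explain the pattern as PGE2 acting on the infected cells to reduce CD4-dependent, contact-mediated transfer. Subtracting the separated wells gives roughly 13% versus 6%, so that component is about halved. Washing makes a direct effect on targets unlikely. The cell-free signal shows no detectable change, although 2% leaves little room to see one.

Next, I would test whether treated cells form fewer contacts or deliver less virus per contact. Repeat the pretreatment, match the numbers of live p24-positive donors, and measure their Gag and surface Env. Then count conjugates over the first hour or two and image Gag and Env polarisation at the junctions. Fewer conjugates would point to adhesion, normal conjugates with poor polarisation to synapse assembly, and lower Gag or Env to reduced viral supply.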